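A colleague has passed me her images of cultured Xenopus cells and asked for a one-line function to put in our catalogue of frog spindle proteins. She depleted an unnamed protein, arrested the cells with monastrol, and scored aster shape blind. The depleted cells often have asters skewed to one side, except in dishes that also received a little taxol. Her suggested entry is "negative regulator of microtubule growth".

Copying her entry could catalogue an assembly promoter as its opposite. Losing either kind of regulator may skew asters, and taxol can correct both. For now I'll write "affects spindle microtubule dynamics".

To settle direction, I'll cold-depolymerise spindles and follow their recovery from time zero against controls, then see what purified protein does to tubulin assembly. Sluggish recovery without it and extra filaments with it would mean "promoter", while the converse would justify "inhibitor". Results elsewhere are inconsistent and frogs may differ, so I need this check in our own cells.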